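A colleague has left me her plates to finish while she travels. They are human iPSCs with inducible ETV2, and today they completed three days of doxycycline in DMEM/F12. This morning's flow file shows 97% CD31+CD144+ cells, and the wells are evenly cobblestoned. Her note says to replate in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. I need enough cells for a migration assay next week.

The natural move is to follow her note, and here that is right. Standard B-27 contains insulin, which would worry me during ETV2 induction, when it can reduce purity and a dense layer in unsupplemented DMEM/F12 is preferable. These cells have already converted, however, and now need to multiply. I will replate on collagen IV at about 30,000 cells/cm² in her medium as written. Since outcomes with these media vary among labs, I will repeat the CD31/CD144 stain and count on day 5.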